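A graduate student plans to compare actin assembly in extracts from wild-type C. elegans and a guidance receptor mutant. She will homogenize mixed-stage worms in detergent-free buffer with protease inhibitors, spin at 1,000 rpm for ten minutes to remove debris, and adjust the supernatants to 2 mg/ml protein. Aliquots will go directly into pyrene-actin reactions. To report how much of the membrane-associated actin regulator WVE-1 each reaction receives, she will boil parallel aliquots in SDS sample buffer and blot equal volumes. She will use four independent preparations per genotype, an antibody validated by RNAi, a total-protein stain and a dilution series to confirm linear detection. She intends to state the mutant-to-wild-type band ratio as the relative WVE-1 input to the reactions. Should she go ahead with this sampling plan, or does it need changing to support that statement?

The statement concerns how much WVE-1 enters each reaction, so the test is whether the blot samples the same material that the reaction receives.

A membrane-associated protein in detergent-free buffer might seem a problem. At 1,000 rpm, an ordinary benchtop rotor removes carcasses and large debris but leaves many membrane fragments suspended. The extract therefore probably contains both soluble and membrane-bound WVE-1. If she clarified the blot sample again, or extracted it with a mild detergent and discarded the pellet, she could lose protein that the reaction receives. She does neither. Boiling a parallel aliquot directly in SDS should solubilize both pools and represent the whole input.

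Could some WVE-1 be lost in the first spin? Certainly, and a receptor mutation might change how much, by altering its association with membranes. Mixed-stage cultures could also differ in their proportions of embryos, larvae and adults. These possibilities would matter if she claimed that the mutation changes WVE-1 abundance in the animal. However, both act before the extract is divided, so they affect the blot and the reaction alike. Any resulting difference is a real difference in input.

Next consider the measurement. Equal volumes are appropriate because the extracts are all at 2 mg/ml and are delivered to the reactions by volume. The total-protein stain will expose uneven loading or transfer, RNAi validation supports the identity of the band, and the dilution series establishes whether its intensity is proportional to amount. Four independent preparations per genotype let her estimate how much the ratio varies. Suspended fragments can settle, but the ordinary mixing done before pipetting an extract should take care of that.

Finally, the blot will not say how much WVE-1 is active, or whether it explains any difference in pyrene-actin assembly. Her proposed statement claims neither of those things.

We can be confident that the sampling matches the claim. She should go ahead as planned and report the mutant-to-wild-type band ratio as the relative WVE-1 input to the reactions.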